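A control that moves the readout in the same direction as the test makes a real effect look smaller.

In nematodes, L-glucose is used to control for the osmotic effect of dietary glucose, because this mirror-image sugar isn't metabolised. Yet it can provoke the same response by a nonosmotic route. Without water and sorbitol groups, a true glucose effect may be dismissed.

In mice, optogenetic stimulation may be expected to abolish preference for an unfamiliar maze arm. But light during the delay and test can abolish it even without the light-sensitive protein, possibly by distraction. In both cases, the groups agree because both are affected.

**Exercise**

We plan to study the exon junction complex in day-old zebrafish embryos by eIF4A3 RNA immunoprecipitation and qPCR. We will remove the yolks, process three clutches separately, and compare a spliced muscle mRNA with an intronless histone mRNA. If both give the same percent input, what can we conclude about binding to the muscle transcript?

**Solution**

Equality implies absence only if the comparator is inert. The histone mRNA occupies the position of the mirror-image sugar or illuminated control, and nothing corresponds to plain water. Both RNAs might be bound, so declaring the muscle transcript unbound could miss a real interaction. We can conclude only that no preference was detected.

Intronless does not guarantee unbound: in human cells, this class crosslinks to eIF4A3 and Casc3 above control. Results vary among laboratories, and zebrafish need their own test. Split each lysate into input, specific IP and equal-antibody IgG IP, and calculate specific over control recovery for each amplicon. Then repeat after confirmed eIF4A3 depletion. A bound transcript's recovery should fall, whereas a valid negative should remain near IgG throughout.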